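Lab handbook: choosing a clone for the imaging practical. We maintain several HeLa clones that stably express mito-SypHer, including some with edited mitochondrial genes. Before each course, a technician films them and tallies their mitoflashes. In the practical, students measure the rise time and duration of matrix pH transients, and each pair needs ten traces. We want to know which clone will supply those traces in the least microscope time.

Rank the clones by their ordinary flash counts. Such counts become misleading when they are read as depolarization rates, since a mutant can keep depolarizing while giving almost no pH response. That question requires simultaneous TMRM imaging, with events detected in TMRM. Here the students need the pH transients themselves. A depolarization without a flash gives them no trace, so flash frequency is exactly the quantity to compare.

1. Plate all clones at similar density in the medium used for the course. The ranking should reflect the conditions that students will meet.

2. Check that the cells look healthy and that the fluorescence is mitochondrial. Stressed cells may behave differently from one week to the next, and dim cells give noisy traces.

3. Image SypHer at 488 nm and 37°C, taking at least one frame per second and preferably more. Flashes typically peak in about two seconds and last about eight, so faster sampling defines the rise better.

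4. Film randomly chosen cells for equal periods. Selecting cells that have just flashed would exaggerate the yield.

5. Count reversible rises above baseline noise, treating a region that brightens together as one flash. Reject focus shifts, which can imitate a transient. Set the cutoff from your recordings, because no standard value exists.

6. Divide each cell's count by the minutes recorded, and average over all cells, including silent ones. Students will spend time on those cells too.

7. Repeat on three days and choose a clone with a consistently high rate. Estimate the minutes required as ten divided by the product of that rate and the number of cells per field.

8. Run the exercise once on the teaching microscope. Laboratories report mixed experience with mitoflashes, so confirm the yield and timing locally before fixing the timetable.

Enter the result in the course folder as detectable pH flashes per cell per minute.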